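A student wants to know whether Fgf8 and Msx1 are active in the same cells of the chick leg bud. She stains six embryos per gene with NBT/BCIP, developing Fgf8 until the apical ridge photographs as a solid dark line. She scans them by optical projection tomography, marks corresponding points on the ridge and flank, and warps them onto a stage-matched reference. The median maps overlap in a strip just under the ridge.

The usual approach is to read reproducible overlap as coexpression, but an error common to every embryo is reproducible too, and survives taking the median.

Question 1. What has probably happened to the Fgf8 signal?

Answer. It has been mapped into the mesenchyme. Dark stain blocks autofluorescence, removing the ridge from the image that guides registration. Although one might predict outward displacement and an empty gap, the result is false overlap underneath. Poor landmarks and limited resolution probably both contribute.

Question 2. What should she change at the bench?

Answer. She should detect Fgf8 with a peroxidase-linked antibody and fluorescent tyramide, leaving out glutaraldehyde to keep background low. She can then place landmarks on a visible ridge. Support for the improvement is limited, so she should gauge her remaining error by mapping markers known to lie in separate, adjacent tissues.

Question 3. Would a strip that persists prove coexpression?

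Answer. No, because warped data cannot reliably assign signal to thin neighbouring layers. Genes can truly share a layer, but she needs sections or double labelling in one embryo to establish that.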